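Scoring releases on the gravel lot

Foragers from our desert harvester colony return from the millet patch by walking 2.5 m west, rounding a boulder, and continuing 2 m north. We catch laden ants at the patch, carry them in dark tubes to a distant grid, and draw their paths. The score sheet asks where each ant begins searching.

These paths arise from ants that may replay their route without scent or landmarks, so a first turn can be the switch northward.

1. Record five minutes, because later segments decide the matter.
2. Split at turns over 60° held for 20 cm, to exclude wobbles.
3. Rayleigh-test post-turn headings across ants, since evidence for replay covers only one species. Scatter suggests search, while clustering with a 95% confidence interval covering north supports retracing.
4. Judge by bearing, because ants may turn only 40–80% of the way to the boulder's expected position.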